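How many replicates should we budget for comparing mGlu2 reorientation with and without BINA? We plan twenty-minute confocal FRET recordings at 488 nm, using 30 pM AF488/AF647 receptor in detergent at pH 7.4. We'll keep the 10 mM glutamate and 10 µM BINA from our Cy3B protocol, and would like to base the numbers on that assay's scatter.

People usually ask about two receptors crossing the focus together, but at 30 pM that's rare. I'd look instead at the concentrated additive you're moving to another wavelength. Anything that responds in the measuring window is counted with the target, and if it differs between groups, replication just repeats the bias. Fecal NMR has this trouble when a broad baseline, probably macromolecular, swells peak areas unequally and threatens false group differences.

Your unequal baseline comes from BINA, which adds background at 488 nm, probably as fluorescence. There's no published size I can give you. That arm could lose bursts and, through extra donor counts, read falsely low in FRET, so your old scatter is a poor guide.

Lower BINA to 1 µM for AF488. With your saturating glutamate, that should retain full reorientation while letting bursts clear the noise. Confirm equal active fractions at 1 and 10 µM on the Cy3B reorientation sensor. A closure sensor won't do, since glutamate alone closes most domains. Then run a pilot at 1 µM, correct each condition and channel with its own protein-free blank, and calculate replicates from that pilot's scatter.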